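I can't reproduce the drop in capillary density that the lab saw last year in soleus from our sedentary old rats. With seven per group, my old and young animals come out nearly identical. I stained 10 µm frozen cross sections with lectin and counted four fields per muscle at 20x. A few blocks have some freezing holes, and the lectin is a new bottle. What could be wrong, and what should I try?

My best bet is that fiber size or sampling is hiding the difference. Old soleus fibers often atrophy, which packs capillaries closer together, so capillaries per mm² can hold steady even when vessels are lost. Count fibers in your existing images and compare capillary-to-fiber ratio and mean fiber area. Smaller fibers and a lower ratio in the old rats would settle it. Check which measure the lab used last year, and whether ages and strain match, since a few months matters in old rats.

Four fields can also be noisy. Count eight to ten, blinded and evenly spaced across the midbelly, covering at least 200 fibers. Skip oblique areas and those with freezing holes, which distort area, and see whether dropping the damaged blocks changes the result.

The lectin is less likely if capillaries look bright and background is low. Confirm that it is the same type, usually Griffonia simplicifolia I, at around 10 µg/mL in buffer containing calcium. If in doubt, stain adjacent sections for RECA-1 or CD31, adding laminin to outline fibers.

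The quickest overall check is to recount some of last year's slides or images blind. If you recover their difference, and your own groups still match after these checks, your cohort may really differ, or the effect may be too small to detect reliably with seven per group.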